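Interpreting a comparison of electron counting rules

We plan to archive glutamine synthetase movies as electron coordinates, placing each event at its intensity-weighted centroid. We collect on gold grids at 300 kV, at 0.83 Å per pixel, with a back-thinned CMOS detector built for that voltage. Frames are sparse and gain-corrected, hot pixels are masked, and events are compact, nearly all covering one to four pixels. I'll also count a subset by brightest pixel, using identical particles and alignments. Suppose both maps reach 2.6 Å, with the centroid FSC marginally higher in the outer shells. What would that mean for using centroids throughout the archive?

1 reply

It depends on how well the recorded charge marks where the electron entered. A centroid can mislead when an electron wanders sideways and dumps most of its energy at the end of a long track, or scatters back from the substrate and crosses the sensitive layer again. Those are serious concerns at lower voltage or in thick silicon. At 300 kV in a back-thinned sensor, most electrons pass straight through, and your events of one to four pixels fit that picture. The deposited energy fluctuates a lot, but its division between neighbouring pixels still carries information about position.

Next, consider charge that doesn't belong to the event. Two overlapping electrons would be merged at a point where neither landed, and a hot or overly sensitive pixel would pull coordinates toward itself. Sparse frames, masking and gain correction deal with those. The gold foil changes how many electrons reach parts of the sensor, but they arrive with essentially full energy and leave the same footprints.

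Could the comparison be hiding a difference? Your physical Nyquist limit is 1.66 Å, so 2.6 Å sits at about 64% of Nyquist frequency. Rounding to the brightest pixel carries a modest penalty there, and the rules agree exactly for single-pixel events. Equal nominal resolution with a slight centroid advantage in the outer shells is therefore what you'd expect. Shared alignments may slightly favour whichever dataset produced them, so I wouldn't advertise a proven improvement, but they are unlikely to conceal substantial damage.

Finally, centroids from small clusters favour certain positions within a pixel, and a pattern common to both half-maps can inflate an FSC. This one repeats at the pixel spacing, well beyond your resolution, and particle positions and orientations scramble it further.

I'd read that result as showing that centroids are at least as good as brightest-pixel counting for these data, and probably a little better. I'm confident enough that I would use them throughout the archive as planned.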